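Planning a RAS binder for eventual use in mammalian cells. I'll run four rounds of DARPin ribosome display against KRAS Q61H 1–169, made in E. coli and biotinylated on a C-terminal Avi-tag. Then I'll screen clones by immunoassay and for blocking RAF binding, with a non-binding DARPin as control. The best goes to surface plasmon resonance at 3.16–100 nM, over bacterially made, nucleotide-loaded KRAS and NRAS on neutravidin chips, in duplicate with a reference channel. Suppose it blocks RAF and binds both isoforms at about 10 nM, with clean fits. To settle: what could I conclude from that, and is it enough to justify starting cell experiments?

Let's start with what the DARPin sees besides RAS: an Avi-tag, biotin and a capture protein. Selection can enrich binders to any of these, and a tag shared by KRAS and NRAS could mimic cross-reactivity. But a neutravidin reference surface would subtract binding to the capture protein, and a tag binder would be unlikely to block RAF, which docks well away from the C-terminal tether. Competition together with clean, concentration-dependent binding makes the RAS fold much the likeliest target.

Next we have the truncation and the bacterial host. We lose most of the hypervariable tail, along with farnesylation and membrane attachment. For that to defeat us, the epitope would have to depend on the artificial end or be buried in the mature protein. Yet the G domain folds and binds nucleotide and effectors properly when made in E. coli, and a RAF blocker most likely binds at or near the switch regions. That surface is identical in KRAS and NRAS, which fits the matching affinities, and it must be accessible in cells for RAF to use it. Membrane orientation might trim the affinity, but is unlikely to abolish binding.

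Then we have the nucleotide, which also sets the shape of those switches. Ordinary GTP can hydrolyse on the chip, especially with wild-type RAS, so we should attach the affinity to the state actually present. Blocking RAF already suggests useful interference with active RAS, so this qualifies the number without undermining the candidate.

We can conclude that we have a roughly 10 nM binder of the KRAS and NRAS G domains that blocks RAF binding in vitro, with no evident isoform preference and no demonstrated Q61H selectivity. That is enough to start cell work, particularly as DARPins need no disulfides to fold in the cytosol. We would express it alongside the non-binding control and measure engagement of full-length RAS, RAF recruitment and ERK phosphorylation.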